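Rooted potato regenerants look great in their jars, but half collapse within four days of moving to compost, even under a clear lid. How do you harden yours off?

Collapse within four days is usually water loss, so I'd start hardening while the plants are still in their jars. Leaves formed in culture have little wax and sluggish stomata, and they can wilt even under a lid, especially if sunshine heats the tray.

Choose plantlets about 5 to 7 cm tall with short, fresh roots. Loosen the jar lids for two or three days, then leave them ajar for another day or two, with a little sterile water over the agar. At transfer, gently wash off all the agar in lukewarm water, because its sugar feeds rots. Plant into small cells of fresh, low-nutrient seed compost mixed with about one third perlite, moistened and drained. Bury the lowest one or two nodes, since potato roots readily from them, and cover each plant straight away.

Keep the tray at 18 to 22 °C with 16 hours of gentle light, around 50 to 100 µmol/m²/s, away from direct sun. Leave the lid closed for three or four days, open the vents gradually over the next week, and remove it by about two weeks. If they flag, go back a step. Start quarter-strength feed once new leaves appear.

Pull up a few casualties to check the cause. Limp or papery leaves above a firm stem mean drying, which calls for more shade and slower venting. A pinched, brown or water-soaked base means damping off, so use clean trays, wetting the mix less and venting earlier. Shoots that were already glassy and brittle in the jar are hyperhydric and need a passage in vented vessels on about 8 g/L agar.

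If losses continue, cut the top three or four nodes and root them directly in damp plugs under a lid, which often works better than moving agar-grown roots. Keep a nodal cutting of every regenerant in culture until its potted copy is established, so a failed transfer never costs you a line.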